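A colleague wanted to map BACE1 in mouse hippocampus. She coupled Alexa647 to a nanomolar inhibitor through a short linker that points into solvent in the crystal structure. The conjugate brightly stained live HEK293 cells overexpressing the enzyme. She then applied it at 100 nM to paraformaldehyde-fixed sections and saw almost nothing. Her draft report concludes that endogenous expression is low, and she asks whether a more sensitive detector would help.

A dye is about as large as the inhibitor carrying it, and it acts as part of the ligand even on a solvent-exposed linker. Changing it can shift potency a hundredfold. A weakened probe may stain live overexpressing cells yet fail after fixation, so these sections do not establish low expression.

Before changing detectors, she should assay the conjugate beside the parent inhibitor, with probe-only wells to catch dye fluorescence in the readout. Occupancy is roughly c/(c + Kd), where c is free probe and IC50 is only a crude substitute for Kd. At 100 nM, a Kd of 3 nM would fill 97% of sites, while 400 nM would fill 20% before washing.

I recommend remaking the probe with Alexa488, a sulfonated rhodamine, despite the greater autofluorescence. That preference rests on narrow evidence, so she should measure its potency too. She can then compare fixed and unfixed cells at 100 to 300 nM for 15 minutes at room temperature before returning to sections. Genuine signal should vanish in knockout tissue and after preincubation with 2 µM unlabeled inhibitor.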